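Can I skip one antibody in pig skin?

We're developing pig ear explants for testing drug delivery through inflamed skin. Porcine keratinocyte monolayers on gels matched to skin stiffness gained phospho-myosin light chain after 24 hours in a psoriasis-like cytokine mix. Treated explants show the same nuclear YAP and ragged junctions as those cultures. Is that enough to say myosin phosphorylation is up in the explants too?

No. In human models, these cytokines can lower myosin phosphorylation in stratified epidermis within 24 hours while raising it in monolayers, even on soft gels. Nuclear YAP and ragged junctions accompany both outcomes, so neither those markers nor matched stiffness gives you the direction.

Stain treated and control explants for phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain. Subtract background, divide treated epidermal intensity by control, and inspect suprabasal outlines. Be prepared for weaker, fragmented staining, and verify stimulation through IL-8. The human evidence is limited, so establish the pig response using separate animals.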